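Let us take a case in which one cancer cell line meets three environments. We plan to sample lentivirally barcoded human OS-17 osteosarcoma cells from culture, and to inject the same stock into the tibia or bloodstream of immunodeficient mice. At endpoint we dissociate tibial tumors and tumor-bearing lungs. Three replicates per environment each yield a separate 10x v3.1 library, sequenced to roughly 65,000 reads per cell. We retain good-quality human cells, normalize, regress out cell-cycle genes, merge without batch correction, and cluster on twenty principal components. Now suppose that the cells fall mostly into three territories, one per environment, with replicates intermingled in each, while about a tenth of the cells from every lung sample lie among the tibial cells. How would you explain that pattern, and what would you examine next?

Because each replicate has its own library, intermingling within territories argues against library-specific noise as the source of separation. Omitting batch correction is appropriate, since correcting by sample could erase the environmental differences being sought.

Handling could nevertheless produce reproducible differences. Tumors undergo dissociation that cultured cells largely escape, and bone and lung may need different digestion. This can induce FOS, JUN and heat-shock genes, but to explain the territories, that fairly narrow program would have to dominate the leading components. A contribution is likely, whereas a complete explanation is not. Reclustering without those genes would gauge its size.

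The tibial-like lung cells could also be doublets, poor-quality cells or misassigned reads. However, lung and tibial cells in separate libraries cannot form doublets with each other, and read misassignment is normally far too rare to relocate a tenth of every sample. Ordinary gene counts and low mouse-read fractions would dispose of most remaining doubt.

The likeliest explanation is that each environment favors a characteristic expression state, while lung lesions remain heterogeneous and contain a minority in a state common in bone tumors. Those cells may occupy a similar local niche, such as a hypoxic or matrix-rich lesion interior, or retain an inherited program. Their position does not imply migration from a tibial tumor, since the lungs were seeded through the bloodstream.

The next step is to compare this minority with other lung cells and with tibial cells, mouse by mouse, looking at hypoxia, glycolysis, matrix and osteogenic genes, and then locate its markers in tissue sections. The barcodes can help separate induction from selection. Individual lung clones spanning both territories would support plasticity, whereas clones confined to the tibial-like state would suggest inheritance or a shared lesion niche. Any clones recovered across environments would test directly whether related cells change state with their surroundings.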